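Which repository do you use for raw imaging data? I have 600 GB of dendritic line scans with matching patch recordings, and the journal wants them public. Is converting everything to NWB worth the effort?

I'd use DANDI, which is free, handles 600 GB comfortably, and gives you a DOI. It expects NWB for this kind of data, and I think conversion is worthwhile here because it keeps each line scan with its matching sweep on a shared clock. Allow a week or two if someone knows Python.

- Convert one cell first. NeuroConv reads many common formats, including ABF and ScanImage TIFF, though line scans may need some custom PyNWB code.
- Make one file per cell, including line period, pixel size, scan path, reference image, stimulus and drug timing.
- Replot a published panel from that file to check units and alignment, and run NWB Inspector before converting the rest with lossless compression.
- Collect species, age, sex and subject IDs in a spreadsheet now, since missing metadata is a common holdup.

If the deadline is close or your formats are awkward, the BioImage Archive takes large imaging datasets without NWB. Ask them about including the patch files, and add a table pairing scans with sweeps. Zenodo's standard 50 GB limit makes it better for your code and figure data.

Create the DANDI record early so that its identifier can go in the manuscript. You can embargo it until publication.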